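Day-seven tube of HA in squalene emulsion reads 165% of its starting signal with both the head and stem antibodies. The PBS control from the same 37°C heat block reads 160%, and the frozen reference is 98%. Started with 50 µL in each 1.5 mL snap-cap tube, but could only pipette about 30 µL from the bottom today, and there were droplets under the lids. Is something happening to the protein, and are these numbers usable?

This is almost certainly evaporation, with water condensing under the cooler lids. Going from 50 to 30 µL concentrates the sample 1.67-fold, which matches your 160 to 165%. The PBS tube rose too, and the head and stem signals rose together, so nothing here suggests a change in the protein or an effect of the emulsion.

The numbers are usable only as a rough result. Correcting for volume gives about 99% for the emulsion and 96% for PBS, but the 30 µL is approximate and could hide a modest loss. Record it as no obvious loss of either epitope, with the evaporation noted.

If you still have the tubes and haven't removed much, cool them, spin down the droplets, mix gently to redisperse the emulsion and reassay within the linear range. A reading near 100% confirms the explanation. If the volume is still short, make it up with water, allowing for what you sampled.

For reportable numbers, repeat with at least 100 to 200 µL in small, low-binding O-ring screw-cap tubes in a 37°C incubator, so the lids stay as warm as the liquid. PCR tubes in a cycler with the lid at about 45°C work if material is tight. Use one tube per time point, weigh it before and after, and spin and mix before opening.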